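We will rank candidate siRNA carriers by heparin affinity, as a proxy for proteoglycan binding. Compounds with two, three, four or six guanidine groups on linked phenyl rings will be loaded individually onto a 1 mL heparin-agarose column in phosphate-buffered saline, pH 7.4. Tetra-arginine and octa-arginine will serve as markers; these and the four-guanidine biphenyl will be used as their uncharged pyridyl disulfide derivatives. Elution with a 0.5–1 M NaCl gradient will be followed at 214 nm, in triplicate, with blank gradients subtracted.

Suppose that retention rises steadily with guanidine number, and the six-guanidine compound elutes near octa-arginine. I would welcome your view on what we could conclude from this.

Let's separate what the detector sees from what sets retention. At 214 nm we see aromatic rings, amides and the pyridyl disulfide, so peak size varies with structure, but peak position tells us how much salt releases each compound. Blank subtraction handles the gradient baseline. If nothing bound heparin, we would see material in the flow-through or at the initial salt step, with no orderly series across the gradient.

Could the linker create that order, since only some compounds carry it? It would need to shift retention by about as much as one or two guanidines. At pH 7.4 it is uncharged, and one small pyridyl ring has little to grip on hydrophilic heparin-agarose, whereas each guanidinium adds charge pairing and hydrogen bonding to sulfates. We might get a small shift, but hardly a reordered series. The untagged two-, three- and six-guanidine compounds also show the trend by themselves, and the two markers share the same tag.

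We might also wonder whether the larger aromatic scaffolds stick to the matrix at high salt. They may contribute a little, but hydrophobic binding strengthens with salt, so release by a rising gradient points to mainly ionic retention.

We can therefore conclude that apparent heparin affinity increases with guanidine number in this series, and that the six-guanidine compound binds about as strongly as octa-arginine under these conditions, despite having two fewer guanidines. That is a sound ranking for our proteoglycan proxy. It does not give dissociation constants or establish siRNA delivery, which we would test in cells.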